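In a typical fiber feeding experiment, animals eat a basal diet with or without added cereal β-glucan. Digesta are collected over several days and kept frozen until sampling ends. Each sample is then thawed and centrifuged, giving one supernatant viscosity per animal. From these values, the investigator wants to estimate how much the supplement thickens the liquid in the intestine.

Let B be background viscosity and G the increment that dissolved β-glucan can supply. After frozen storage, only a fraction f of that increment remains, probably because the polymer aggregates. Controls read B and treated samples read B + fG, so their difference is fG. Since f can be almost zero, even a very large G can go undetected.

Heat restores thickening, giving an increment R, but also raises the background to B′, roughly twice B. Subtracting an unheated control leaves R + B′ − B. Only a heated control cancels the background, so within each basal diet:

**R = heated treatment viscosity − heated control viscosity.**

The procedure follows. Centrifuge all samples at 12,000 × g for 10 minutes and split the supernatants. Seal one portion, heat it at 80°C for 10 minutes, mix and cool. Measure and report both portions at matching temperature and shear rate. Values may span a hundredfold, so test differences using logarithms.

Nothing here proves that R equals G. To estimate recovery, measure some samples fresh and divide their later stored readings by those values.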